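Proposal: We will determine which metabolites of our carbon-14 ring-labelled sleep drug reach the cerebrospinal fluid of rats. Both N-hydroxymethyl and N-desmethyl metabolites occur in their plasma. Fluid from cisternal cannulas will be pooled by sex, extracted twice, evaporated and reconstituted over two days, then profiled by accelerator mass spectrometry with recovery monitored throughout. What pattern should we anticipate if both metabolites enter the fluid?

Review: My concern is the two days in which nothing holds the sample's composition fixed. Wherever decay can run ahead of measurement, the original material is undercounted. Microscopists see this when unfixed, thawed brain digests itself during a long, warm stain, and then appears to contain few neurons.

The vulnerable item here is the N-hydroxymethyl metabolite, which can give up formaldehyde to leave N-desmethyl drug. You may therefore see one metabolite peak although two compounds entered, and wrongly credit the brain's barriers with excluding the other. Monitoring recovery won't warn you, since both carry the ring label.

In plasma, lengthy preparation is the likely explanation for a hydroxylated metabolite being replaced by its expected product. For cerebrospinal fluid this is only a suspicion, and I can't predict the extent.

Please freeze untouched portions before pooling. Before interpreting any absent peak, give them a single cold precipitation, without evaporation, and run high-resolution LC-MS promptly next to the two-day extract. Also spike the hydroxylated standard into blank fluid and take it through both procedures. Conversion should appear as loss of that standard, with gain of N-desmethyl drug, after the longer one. Until then, write "not detected in processed extracts".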